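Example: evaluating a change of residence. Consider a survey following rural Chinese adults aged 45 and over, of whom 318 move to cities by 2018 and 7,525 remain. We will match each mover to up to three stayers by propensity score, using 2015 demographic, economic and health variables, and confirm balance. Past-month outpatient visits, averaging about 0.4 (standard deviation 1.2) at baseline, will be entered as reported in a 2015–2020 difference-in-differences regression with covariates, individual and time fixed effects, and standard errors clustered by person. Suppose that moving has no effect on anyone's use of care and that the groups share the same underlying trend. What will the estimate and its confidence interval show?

Entering the visits as reported leaves the long tail in your data, so I would look at that first. With a mean of 0.4 and a standard deviation of 1.2, most people report nothing and a few report many visits. One mover whose count rises by 20 would shift the movers' mean change by about 0.06. However, under your assumptions such jumps occur in both groups and in both directions, so they add noise without bias. They also enlarge the clustered standard error. It would take three or four such movers, with nothing offsetting them, to shift the estimate by 0.2, and the interval would widen as they did. Taking within-person differences makes the distribution more symmetric, and 318 movers should be enough for approximately correct coverage.

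Matching also does something besides balancing the groups. If it selects stayers who were unusually ill or well in 2015, they can drift back toward their usual level and create a false trend. That requires a substantial persistent difference between the two populations, combined with matching on a transient measure. Nothing you describe points to that, and you have stipulated a shared trend, so I would not expect it to change the answer.

For precision, suppose that the standard deviation stays near 1.2 and that a person's counts five years apart correlate at roughly 0.2. Individual changes then have a standard deviation of about 1.5. With 318 movers and around 900 matched stayers, the standard error is roughly 0.10.

You should therefore get an estimate near zero, usually within about 0.1 visits per month, with a 95% interval extending roughly 0.2 either side of it. That interval will include zero about 19 times in 20. This is the correct null result, although the margin is about half the baseline mean, so it would not exclude a modest effect.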